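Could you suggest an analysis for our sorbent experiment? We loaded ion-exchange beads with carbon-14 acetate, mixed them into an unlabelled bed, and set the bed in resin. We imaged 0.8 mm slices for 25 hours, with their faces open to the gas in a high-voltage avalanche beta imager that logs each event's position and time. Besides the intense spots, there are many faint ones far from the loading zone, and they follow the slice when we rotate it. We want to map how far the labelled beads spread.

Establish that each spot counts steadily before putting it on the map. In slices this thick, surface air pockets can generate faint false signals that would exaggerate the spread. They rotate with the slice, and energy spectra cannot dependably identify them.

1. For all spots, plot the share of counts arriving in each hour, starting with the first.

2. Expect carbon-14 to give a level trace. A climb over several hours followed by a plateau suggests a pocket, while a decline suggests dust or electronics. Experience across instruments is limited, so check these shapes on an unlabelled slice.

3. Test flatness using χ² = Σ(n − m)²/m, with raw bin counts n, their mean m, and 24 degrees of freedom. If m is five or less, combine bins and reduce the degrees of freedom accordingly.

4. Look for voids beneath suspect spots by electron microscopy. If necessary, thin below 100 µm, remove dust, and image again, accepting some bead loss.

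Estimate spread from the steady sources. Show likely artifacts and spots too faint to judge separately, and state the thickness.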